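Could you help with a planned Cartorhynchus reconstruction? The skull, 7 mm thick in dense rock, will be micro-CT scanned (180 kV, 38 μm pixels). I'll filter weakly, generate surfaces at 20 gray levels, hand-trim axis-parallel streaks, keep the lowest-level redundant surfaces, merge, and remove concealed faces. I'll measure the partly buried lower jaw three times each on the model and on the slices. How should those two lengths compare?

The two lengths should agree closely, because the model and slices come from the same voxels at the same scale. Burial does not shorten either measurement, provided the bone can be distinguished from the rock.

What could separate them is the surface processing. Keeping the lowest-level surfaces places the boundary slightly outside the bone, whereas trimming streaks could clip a faint tip. At 38 μm per pixel, though, an error of one or two pixels at each end amounts to roughly 0.08 to 0.15 mm, which is under 1% of a jaw a few centimetres long. A larger difference would require losing a real stretch of bone, and using 20 gray levels helps retain faint parts. Removing concealed faces leaves the outer endpoints where they were.

With the same landmarks measured in three dimensions, expect the means to match within roughly 0.1 to 0.2 mm, comparable to the scatter among your repeats, with the model perhaps marginally longer.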